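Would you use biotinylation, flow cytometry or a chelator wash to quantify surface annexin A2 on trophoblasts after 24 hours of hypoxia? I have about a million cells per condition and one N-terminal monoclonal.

I'd use biotinylation. A million cells is usually enough for a blot, and it shows both amount and size. The main risk is your antibody: proteases can remove annexin A2's N-terminus, so increased clipping under hypoxia would look like reduced surface expression with all three methods. Add a core or C-terminal antibody if you can, or report your result as N-terminally intact annexin A2.

- Put the plates straight on ice to limit reoxygenation effects, and rinse with cold PBS containing calcium and magnesium, since calcium-free washes strip the protein.
- Label with fresh sulfo-NHS-SS-biotin at 0.5 mg/mL in the same buffer for 30 minutes at 4°C, then quench twice with 100 mM glycine, keeping calcium present.
- Lyse in about 200 µL of RIPA with protease inhibitors and 5 mM EDTA. Save 10% as input, and incubate equal amounts of protein with 30 to 50 µL of NeutrAvidin slurry for two hours at 4°C.
- Wash thoroughly, elute in sample buffer with 50 mM DTT, and load the whole eluate. Compare surface signal with input across at least three independent experiments, keeping exposures in the linear range.

Include a no-biotin control, blot for tubulin to detect intracellular labeling, and measure LDH release. Annexin A2 is so abundant inside cells that a little hypoxic death can mimic surface translocation. Avoid normalizing to GAPDH or transferrin receptor, because hypoxia induces both.

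Flow is better if you have a mixed population or appreciable death, since you can gate on live trophoblasts. However, it requires an antibody that recognizes native protein, both trypsin and EDTA detachment can remove your target, and it suits syncytialized cultures poorly.

A chelator wash, using 2 to 5 mM EGTA for 10 minutes on ice, is a good independent check or a fallback if the pulldown is weak. It recovers only the calcium-dependent pool, and you will probably need to TCA-precipitate it before loading.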